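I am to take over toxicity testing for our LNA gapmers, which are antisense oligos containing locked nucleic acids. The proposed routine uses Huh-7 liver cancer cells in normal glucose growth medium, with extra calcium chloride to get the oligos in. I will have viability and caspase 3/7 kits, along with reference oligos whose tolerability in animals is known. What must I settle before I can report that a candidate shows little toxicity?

My main concern is what a quiet well would mean. In Huh-7 cells under calcium-enhanced uptake, one LNA gapmer that is hepatotoxic to mice in liver-targeted form gives only a weak response in glucose. With galactose in its place, cell death is markedly greater and caspase activation is stronger. If our sequences do the same, the proposed routine would make them look milder than they are.

Perhaps glycolysis keeps glucose-fed cells alive through mitochondrial injury, although greater uptake or general vulnerability without glucose could also explain it. I can choose a medium without resolving that.

First, I will make two matched media containing 10% fetal bovine serum and 9 mM CaCl₂. One will have our usual glucose, and the other will have no glucose and 10 mM galactose.

Next, I will lay out one plate with cell-free blanks, untreated cells, a known hepatotoxic gapmer and an animal-tolerated gapmer in each medium, dosing at 2 µM. The tolerated control must be single-stranded, because I need to see whether safe oligos built like our candidates stay harmless in galactose.

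I will read caspase 3/7 at 48 hours or viability at 72 hours. For the known gapmer at this dose, toxicity appears at around two days and cells are lost by three, so I won't trust an earlier negative. I will subtract the blanks and divide each signal by that of untreated cells in the same medium.

Unhealthy untreated or tolerated wells will mean adjusting medium, calcium or dose. No toxicity in either medium will mean checking uptake and extending exposure. I will report caspase activation as a culture finding, since it does not demonstrate apoptosis in the liver.

Anything plainly toxic in glucose gets flagged straight away. For the rest, I will run 0.125–2 µM and read viability at 72 hours, using galactose if it separates my controls better and glucose if it does not.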